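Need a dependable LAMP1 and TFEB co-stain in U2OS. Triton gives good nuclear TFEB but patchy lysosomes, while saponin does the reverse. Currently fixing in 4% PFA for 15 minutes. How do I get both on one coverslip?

Keep your fixation and permeabilise sequentially: use 0.1% Triton for just 2 to 3 minutes, wash, then include 0.05% saponin in the block, antibodies and washes. Brief Triton usually opens nuclei while sparing most LAMP1.

- If LAMP1 stays patchy, complete its primary and secondary staining in saponin first, then refix in 2% PFA for 10 minutes. Follow with 0.2% Triton for 5 minutes, reblock and stain TFEB. This is the most dependable route because the LAMP1 antibodies are crosslinked in place.
- For a quicker alternative, try methanol at −20 °C for 5 minutes after PFA, provided your TFEB antibody tolerates it.

Include a coverslip treated with 250 nM Torin 1 for an hour to confirm that you can detect nuclear TFEB.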